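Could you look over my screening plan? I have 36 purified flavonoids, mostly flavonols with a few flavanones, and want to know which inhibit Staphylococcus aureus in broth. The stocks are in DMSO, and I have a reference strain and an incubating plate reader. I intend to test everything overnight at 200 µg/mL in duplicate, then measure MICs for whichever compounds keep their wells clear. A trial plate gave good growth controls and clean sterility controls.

A quick screen at 200 µg/mL could put some of your most potent compounds on the inactive list. Certain flavonols can stop S. aureus at a modest concentration yet allow overnight growth at only two to four times that amount. Duplicates would simply repeat the miss. I would use this plan.

First, give every compound seven twofold dilutions, from 512 down to 8 µg/mL, and read them all. This is the change that matters most, because activity may occupy just one or two wells. Do not trim the range after seeing your first hits. Flavanones may need 128 µg/mL or more, and myricetin can kill at the upper end without regrowth.

Second, match the final DMSO concentration across the plate. Add solvent growth controls, medium blanks and uninoculated wells for each compound dilution to account for color and precipitate.

Third, score each concentration separately: percent inhibition = 100 × [1 − (test − compound blank)/(solvent control − medium blank)].

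Fourth, advance a compound if any dose passes a lenient threshold, such as 50%, even when stronger doses fail. Do not pool doses or impose a sigmoid curve.

Fifth, measure MICs over 2–512 µg/mL, extending downward if 2 still inhibits. Record the lowest concentration that reproducibly prevents growth alongside any higher concentrations that allow it. Use "MIC > 512 µg/mL" only when the whole series grows. Any negative tested solely under your original plan should read "no inhibition at 200 µg/mL after T hours; MIC not determined," with your incubation time filled in.

Finally, repeat any series that reverses, reading OD600 every hour for 24 hours to exclude dispensing errors and catch temporary inhibition.

You may find no reversals. The supporting growth curves cover few compounds in one strain, the cause is unsettled, and laboratories get different results, so let your own plates decide.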